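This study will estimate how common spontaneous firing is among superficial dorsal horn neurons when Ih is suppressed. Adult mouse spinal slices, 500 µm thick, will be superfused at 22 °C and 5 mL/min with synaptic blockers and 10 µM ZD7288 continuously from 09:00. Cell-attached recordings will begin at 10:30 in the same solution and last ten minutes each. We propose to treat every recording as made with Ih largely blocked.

Ten minutes would be inadequate if the drug arrived when the recording began, because near-complete Ih block in such slices can require well over an hour. Here, the tissue will have had 90 uninterrupted minutes of ZD7288 before the first recording starts, an exposure that works in this preparation. No further waiting is needed. We will analyze all ten minutes as activity with Ih largely blocked, divide each spike count by 600 seconds to obtain a rate, and report the proportion of sampled neurons that fire.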